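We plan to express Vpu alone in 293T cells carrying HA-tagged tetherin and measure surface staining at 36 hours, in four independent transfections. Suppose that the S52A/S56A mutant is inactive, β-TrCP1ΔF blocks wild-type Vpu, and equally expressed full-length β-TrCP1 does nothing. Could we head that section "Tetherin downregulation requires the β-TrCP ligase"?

Count how many separate things you would have tested. Altering a docking site and parking a protein on it both make it unavailable to all its partners. Their agreement says that the site matters, without saying whose arrival matters.

Your serine substitutions do the altering, and ΔF does the parking, so the heading would credit β-TrCP with whatever that motif does. The full-length control can't close the gap, because equal expression doesn't guarantee equal occupancy.

You could write that downregulation "requires an intact motif and is blocked by a motif-binding receptor fragment". The ligase requirement varies between labs, for unknown reasons, and needs checking in your own cells.

To do that, knock out both β-TrCP paralogs and compare wild-type Vpu with S52A/S56A, each normalised to empty vector in the same line. Then add back β-TrCP2 and repeat. Knockdown is weaker evidence, since activity can survive siRNA even though knockout can remove nearly all of the motif-dependent part. Use your heading if knockout brings wild type down to the mutant's level and add-back restores it.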